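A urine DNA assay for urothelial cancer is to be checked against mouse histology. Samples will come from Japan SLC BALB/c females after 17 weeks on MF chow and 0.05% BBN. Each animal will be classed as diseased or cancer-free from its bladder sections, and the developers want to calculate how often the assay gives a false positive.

A quick calculation would count correct detections as errors. Urine passes through the renal pelves and ureters, and that is where these mice develop most of their invasive cancers.

Let q be the fraction of bladder-negative mice with upper tract cancer, s the assay's sensitivity to it, and f the true false-positive rate. Positive results in bladder-negative mice come from two groups, so:

Apparent false-positive rate = q × s + (1 − q) × f.

Upper tract cancer is expected in more than four-fifths of evaluable animals and bladder cancer in less than one-fifth. Even with complete overlap, q exceeds (0.8 − 0.2)/0.8, or three-quarters. The apparent error rate thus mostly measures sensitivity.

To recover f, call a mouse cancer-free only after sectioning its bladder, both pelves and both ureters in full. Keep the diet fixed, because it can change tumor location and hence q, and confirm the pattern in your facility with a small pilot. True negatives will be scarce, so add unexposed controls and score the assay against histology from all these sites.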